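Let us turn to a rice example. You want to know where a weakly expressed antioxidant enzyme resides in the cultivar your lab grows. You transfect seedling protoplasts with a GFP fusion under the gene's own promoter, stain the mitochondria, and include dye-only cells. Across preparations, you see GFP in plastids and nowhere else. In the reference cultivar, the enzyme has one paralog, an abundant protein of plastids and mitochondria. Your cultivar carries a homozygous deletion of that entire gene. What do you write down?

You write that the fusion was detected in plastids. Some of you will have hesitated at the abundant paralog, and it is worth remembering why. When a plentiful, redundant relative is present, a scarce protein can be undetectable in one of its compartments, and turning up the laser may not help. You would then put the native-promoter fusion into the relative's knockout beside wild type, and try a strong promoter as a second test.

But look at which plants supplied these cells. The whole paralog gene is missing from both chromosome copies. Whatever that protein does in the reference cultivar, it cannot be affecting your images, and you have nothing left to knock out.

So you finish in the usual way. Set your threshold from the dye-only cells, check overlap in single optical sections, and count the fraction of positive cells in each preparation. Then report plastid localization, naming the cultivar, the cell type and the promoter, just as you would for any other fluorescent fusion.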